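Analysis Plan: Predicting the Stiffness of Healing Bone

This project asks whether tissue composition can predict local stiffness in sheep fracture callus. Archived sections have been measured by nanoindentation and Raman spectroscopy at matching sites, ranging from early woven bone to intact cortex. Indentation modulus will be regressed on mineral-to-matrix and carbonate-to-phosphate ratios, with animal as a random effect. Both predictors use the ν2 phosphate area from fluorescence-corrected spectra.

Fixed-window integration, the customary choice, would count the organic shoulder near 393 cm⁻¹ as mineral. That raises the first predictor and lowers the second, particularly in woven bone, distorting the regression. Placing a baseline anchor within the shoulder (380–410 cm⁻¹) would instead discard phosphate.

We will therefore decompose 375–500 cm⁻¹ before modelling stiffness, with any linear background defined at 370–378 and 495–505 cm⁻¹. Five non-negative Gaussians will be fitted to the grand mean. The organic centre will be bounded at 388–397 cm⁻¹, and four phosphate centres will begin at 420, 430, 450 and 460 cm⁻¹, with widths constrained against absorbing the shoulder. Site-level fits will stay close to these shapes. Both predictors will use only the combined phosphate area, counting each component as 1.0645 × height × full width at half maximum.

Acceptance requires structureless residuals over the shoulder and totals insensitive to initial values. Should noise prevent this, we will integrate 410–460 cm⁻¹ over the same background and report that organic bias persists. Lacking independent calibration, the ratios will be treated as relative indices.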